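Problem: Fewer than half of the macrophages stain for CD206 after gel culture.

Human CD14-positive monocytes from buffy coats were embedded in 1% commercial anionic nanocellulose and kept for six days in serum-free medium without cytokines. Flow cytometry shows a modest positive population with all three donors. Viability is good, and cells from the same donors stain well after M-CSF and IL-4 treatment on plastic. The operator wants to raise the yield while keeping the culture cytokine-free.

Likely cause: Commercial anionic gel is usually carboxylated, and the identity of the charged group matters. Even at similar stiffness and substitution, expect carboxylate to give about half as many positive cells as phosphate, and sulfate fewer still.

Remedy: Switch to 0.5% phosphorylated nanofibrils with about 0.84 mmol/g phosphate. Keep dilution minimal by mixing one volume of 10× PBS into 19 of autoclaved gel, then one volume of concentrated cells into 20 of that mixture. Roughly 80% positive is a reasonable target. Supporting evidence is limited, so test each new supply against your cytokine control.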